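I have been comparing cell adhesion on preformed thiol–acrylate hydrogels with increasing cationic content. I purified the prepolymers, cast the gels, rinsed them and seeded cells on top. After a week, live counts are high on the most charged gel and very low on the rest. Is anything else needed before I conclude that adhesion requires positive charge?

That conclusion could mistake a preparation effect for a cellular requirement. Rinsed gels can suppress colonization, probably through leachable residues, and strong charge masks this. Dialyze cured gels of every formulation for several days in excess water, changed daily. Disinfect, wash and equilibrate them, then seed them alongside rinse-only gels and undialyzed, disinfected controls. Compare cationic-to-neutral live density ratios between treatments. If neutral gels recover and the ratio nears one, charge is not required. Evidence across cell types is thin, so until you have checked, claim the effect only for your gels as prepared.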